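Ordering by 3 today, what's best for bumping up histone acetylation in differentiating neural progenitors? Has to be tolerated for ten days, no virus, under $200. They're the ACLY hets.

Order sodium acetate, cell culture grade, which should cost well under $200. ACSS2 converts it to acetyl-CoA without needing ACLY, and low millimolar doses are generally well tolerated.

Make a 1 M stock in water (82 mg/mL anhydrous or 136 mg/mL trihydrate), adjust to about pH 7.4 and filter sterilize. I'd run 1, 2.5 and 5 mM, replenished at every feed, with 5 mM as the main condition. Include matched sodium chloride and wild-type cells with and without acetate.

Blot histone extracts for H3K27ac and H3K9ac against total H3 at 24 to 48 hours and again on day ten, alongside viability and differentiation markers. Include untreated hets, since one ACLY copy may be enough to maintain bulk acetylation. If acetate does nothing, check ACSS2 expression and whether your medium already contains acetate. ACSS2 and ACLY may supply different acetyl-CoA pools, so a stronger band needn't mean restored differentiation. Judge any rescue by the markers, allowing for change in either direction.

The alternatives are HDAC inhibitors, which are better if you just need a large increase by any route:

- Sodium valproate at 0.3 to 0.5 mM is my fallback for longer treatment, but it promotes neuronal differentiation itself, which could look like rescue.
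- Sodium butyrate at 0.25 to 0.5 mM is also cheap, but can slow proliferation, so it suits short pulses better.

Add a small bottle of butyrate to today's order if the budget allows. An overnight treatment at 2 to 5 mM in a spare well makes a good positive control for the blot.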